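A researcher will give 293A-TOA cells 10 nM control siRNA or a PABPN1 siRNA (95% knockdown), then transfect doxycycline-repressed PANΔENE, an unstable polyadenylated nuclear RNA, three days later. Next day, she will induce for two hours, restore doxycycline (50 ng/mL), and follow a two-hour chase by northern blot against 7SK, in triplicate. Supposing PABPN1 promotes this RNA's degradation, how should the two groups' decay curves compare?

Let's follow the reporter through the experiment. Removing doxycycline gives us a two-hour pulse of RNA, and restoring it shuts off new synthesis, so the chase mostly shows the fate of that pulse. Without its stabilising ENE element, this RNA normally turns over quickly in the nucleus. If PABPN1 helps deliver it to the decay machinery, removing PABPN1 should let more of it survive at each time point.

We should consider whether the siRNA might alter decay by silencing something else through a partial match. That can happen at 10 nM, but such effects are usually modest. To erase or reverse our prediction, it would have to speed nuclear decay enough to offset losing 95% of a protein that promotes it. That is unlikely. A second siRNA or a resistant rescue construct would strengthen the attribution to PABPN1, but this risk doesn't change the curves we expect.

We might also worry that knockdown changes how much reporter is present when the chase begins. It could, through transfection efficiency or better survival during the pulse. However, we divide each band by 7SK, a stable, nonpolyadenylated polymerase III transcript, and then by that group's own time-zero value, which removes differences in starting amount. Any short delay in doxycycline shutoff should affect both groups similarly. Since PABPN1 also influences tail length, we should measure the whole reporter band, including any smear.

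So we expect the control curve to fall steeply, with much of the RNA gone within roughly the first hour, and the PABPN1 knockdown curve to lie above it and fall more slowly. The knockdown should give a longer apparent half-life and a larger fraction remaining at two hours. Some decay will probably continue through residual PABPN1 and other pathways, so the size of the stabilisation has to come from the blots.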